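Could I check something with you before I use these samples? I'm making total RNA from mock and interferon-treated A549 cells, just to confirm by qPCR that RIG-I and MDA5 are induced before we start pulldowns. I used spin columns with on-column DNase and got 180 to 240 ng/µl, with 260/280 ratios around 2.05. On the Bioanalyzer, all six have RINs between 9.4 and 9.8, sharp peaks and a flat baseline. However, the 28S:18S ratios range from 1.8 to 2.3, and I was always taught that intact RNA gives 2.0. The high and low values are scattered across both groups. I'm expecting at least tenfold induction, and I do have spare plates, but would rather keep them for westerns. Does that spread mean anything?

No, that spread means nothing for your experiment, and all six samples are good to use. The 2.0 figure is a rule of thumb, and intact mammalian RNA routinely falls on either side of it. The ratio shifts with how the software draws the baseline and peak boundaries, and with how fully the RNA was denatured. RINs of 9.4 to 9.8 with sharp peaks and a flat baseline are much better evidence of integrity, and the scatter does not track with treatment.

For the qPCR, I would proceed as follows.

1. Reverse transcribe the same amount of each sample. Using 500 ng takes about 2 to 3 µl at your concentrations. Dilute the cDNA five- to tenfold and use about 2 µl per reaction.

2. Measure RIG-I (DDX58, now named RIGI) and MDA5 (IFIH1) in duplicate or triplicate, with the usual no-RT and no-template controls. If you have primers for IFIT1 or ISG15, either makes a handy positive control for the interferon treatment.

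3. Normalize to a reference such as HPRT1 or TBP, avoiding B2M because interferon induces it. Tenfold induction corresponds to a normalized shift of about 3.3 cycles. Basal MDA5 can be low in A549 cells, so late mock Cts may make the exact fold change noisy even when induction is obvious.

Keep the spare plates for your westerns.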